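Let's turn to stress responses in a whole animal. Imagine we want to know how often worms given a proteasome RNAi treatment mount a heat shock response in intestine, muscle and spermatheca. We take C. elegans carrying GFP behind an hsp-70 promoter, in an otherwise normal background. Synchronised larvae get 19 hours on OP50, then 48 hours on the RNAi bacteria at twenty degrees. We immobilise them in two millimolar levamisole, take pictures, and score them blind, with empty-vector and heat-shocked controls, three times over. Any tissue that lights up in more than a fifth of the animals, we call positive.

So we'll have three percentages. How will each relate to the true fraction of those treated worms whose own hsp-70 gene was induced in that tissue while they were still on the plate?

Let's work backwards from a misleading percentage. Our controls show that the reporter is normally quiet and can respond to strong heat shock, but neither shows that it tracks the native gene when proteasomes are depleted. Could GFP simply accumulate because it isn't degraded? We would need substantial basal expression and normally rapid turnover. Here the promoter is nearly silent and ordinary GFP is already stable, so that effect should be small.

Could mounting in levamisole switch the reporter on? New GFP needs transcription, translation and maturation, taking roughly an hour or more to become visible. If we image promptly, we see what happened on the plate.

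We might also worry that feeding RNAi reaches tissues unevenly. It can, but a tissue that escapes stress leaves both the reporter and its own hsp-70 off. That limits claims about which tissue is intrinsically more sensitive, without distorting the fraction we asked about.

So we expect each percentage to be a reasonable estimate of the true fraction induced in intestine, muscle or spermatheca. Each may run somewhat low, because weak or very recent induction gives too little GFP to see. A tissue below our one-fifth threshold can still contain real responders.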